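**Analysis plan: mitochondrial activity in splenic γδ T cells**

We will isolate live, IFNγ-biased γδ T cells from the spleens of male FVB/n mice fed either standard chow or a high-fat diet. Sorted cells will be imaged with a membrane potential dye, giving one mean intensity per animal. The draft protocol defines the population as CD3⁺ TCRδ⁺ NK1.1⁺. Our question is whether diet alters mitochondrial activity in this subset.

This definition risks selecting the opposite population. NK1.1 favors IFNγ-biased CD27⁺ cells in C57BL/6J, yet favors IL-17-biased CD27⁻ cells in lungs and lymph nodes of females from one FVB/n colony. Whether male spleen behaves likewise is unsettled.

We will therefore first co-stain stimulated splenocytes for both markers, IFNγ and IL-17A. A marker will be accepted only if it enriches IFNγ producers and depletes IL-17A producers relative to all γδ T cells. Purity and recovery after CD27 sorting are unproven and will be measured. If NK1.1 fails and CD27 qualifies, we will collect CD27⁺ cells irrespective of NK1.1.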